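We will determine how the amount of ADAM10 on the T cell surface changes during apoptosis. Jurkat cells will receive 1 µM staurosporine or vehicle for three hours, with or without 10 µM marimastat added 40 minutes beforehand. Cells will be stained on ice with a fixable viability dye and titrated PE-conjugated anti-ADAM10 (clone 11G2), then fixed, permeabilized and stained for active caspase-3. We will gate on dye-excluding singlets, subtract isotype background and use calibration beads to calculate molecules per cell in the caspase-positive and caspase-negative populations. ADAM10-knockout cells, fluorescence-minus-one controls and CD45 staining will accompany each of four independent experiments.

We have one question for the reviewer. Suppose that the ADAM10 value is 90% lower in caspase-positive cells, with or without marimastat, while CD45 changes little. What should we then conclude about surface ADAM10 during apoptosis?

The calibration beads convert fluorescence into bound antibody per cell. Calling that number ADAM10 molecules assumes that 11G2 binds equally well on living and apoptotic cells, which none of the controls tests.

Several other explanations are well covered. Excluding dye-positive cells removes those with leaky membranes, and staining before permeabilization keeps intracellular ADAM10 out of the measurement. The knockout establishes specificity. Shrinkage or indiscriminate membrane loss is very unlikely to remove 90% of one protein while sparing CD45.

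Marimastat at 10 µM should already inhibit the likely sheddases nearly completely, so I would expect little from a higher dose or longer pretreatment. Its lack of effect argues against metalloprotease cleavage, but leaves internalization, selective release in vesicles and loss of antibody recognition all possible.

The antibody concentration is less secure. An amount titrated to saturate healthy cells need not saturate a form of ADAM10 with lower affinity. This matters here because apoptosis exposes phosphatidylserine, which can activate ADAM10 and may change its conformation or its contacts with tetraspanins. If binding is merely weakened, more 11G2 would recover some signal. If the epitope is buried, the signal would level off at the same low value, exactly as though the protein had gone. Retitration therefore could not settle the matter. Nor would marimastat necessarily prevent such a change, since it blocks catalysis without blocking phosphatidylserine exposure.

I would be confident in concluding that accessible 11G2 epitope falls by about 90% in caspase-positive cells, through a process insensitive to marimastat. I would not yet conclude that surface ADAM10 falls by that amount. Real removal is plausible, but so is an enzyme that remains in place, perhaps in a more active state, and these have opposite biological implications.

The authors should report the result as reduced 11G2 binding, and claim protein loss only after one measurement independent of that epitope. I recommend surface biotinylation of sorted, membrane-intact apoptotic and nonapoptotic cells, followed by a denaturing blot of the captured protein with an antibody to the ADAM10 cytoplasmic tail. A comparable fall per cell would support removal, whereas preserved mature ADAM10 would indicate masking.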